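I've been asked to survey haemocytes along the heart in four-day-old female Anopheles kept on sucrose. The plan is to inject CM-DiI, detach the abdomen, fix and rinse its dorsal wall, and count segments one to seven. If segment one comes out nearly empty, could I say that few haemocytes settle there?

Only one end of my survey borders tissue that I'll be tearing. Damage can let a normally selective label into the wrong tissue, and cells seen against that brightness go uncounted.

Detaching the abdomen disrupts flight muscle right beside segment one. That count will be too low, so an apparently empty segment could hold plenty of cells, and I couldn't make the claim.

Broken flight muscle fibres incorporate CM-DiI and mask nearby haemocytes, and I can't assume that fixing or rinsing prevents it. I'll count before cutting. After 20 minutes of labelling at 27°C, I'll cold-anaesthetise each mosquito, restrain it dorsal side up with its wings aside, and focus through the cuticle, keeping pressure off the thorax. Counting all seven segments this way keeps the preparation the same along the heart, and any dissection can follow.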